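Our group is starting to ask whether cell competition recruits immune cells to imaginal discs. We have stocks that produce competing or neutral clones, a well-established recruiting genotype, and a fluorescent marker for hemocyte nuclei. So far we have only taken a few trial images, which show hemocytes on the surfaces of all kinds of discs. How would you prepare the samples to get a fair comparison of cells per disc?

Put your effort into calibrating the washes. It may seem fairest to skip them, especially once you notice controls losing more cells. However, all discs collect an unpredictable number of loose hemocytes, and the greater retention on competing discs is how recruitment shows itself.

Give neutral discs and your established recruiter 30 minutes in 4% paraformaldehyde at room temperature. Set aside some unwashed, then remove more after each of five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Plot count against wash number. Look for the stage, often the third or fourth wash, where controls reliably hold only a few cells and the recruiter clearly holds more. Vigorous washing can erase that gap. Lock the protocol before starting independent experimental samples.

Experience elsewhere is mixed, so treat this pilot as a test of the approach. Also measure nuclear area, as recruited cells appear flatter and have larger nuclear outlines even without washing.

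Describe your counts as wash-resistant hemocytes per disc and specify the washes. They do not represent every cell touching the disc in life.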